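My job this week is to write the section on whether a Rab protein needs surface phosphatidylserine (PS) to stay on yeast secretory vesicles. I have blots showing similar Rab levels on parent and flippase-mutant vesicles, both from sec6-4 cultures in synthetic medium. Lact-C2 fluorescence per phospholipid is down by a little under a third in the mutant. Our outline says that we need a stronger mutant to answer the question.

We may already have that mutant. Synthetic medium can leave PS-free vesicles with something like two-thirds of normal fluorescence, though that estimate is shaky. I'll measure ours using probe-expressing sec6-4 cho1Δ, regrowing every strain in the same medium with 1 mM ethanolamine.

Assuming equal background and linearity, remaining exposure is (mutant − cho1Δ) / (parent − cho1Δ). If repeated preparations separate the controls and put the mutant near zero, the Rab stays bound without detectable exposed PS. The raw ratio would have hidden that conclusion, so the section waits for this control.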